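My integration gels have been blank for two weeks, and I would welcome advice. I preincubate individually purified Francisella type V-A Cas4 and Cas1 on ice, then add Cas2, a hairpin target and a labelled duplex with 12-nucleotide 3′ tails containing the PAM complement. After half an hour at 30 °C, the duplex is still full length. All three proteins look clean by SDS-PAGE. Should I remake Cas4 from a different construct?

Change the order of addition before remaking anything. Preassembly suits some type I systems, but here Cas1 can switch off Cas4 cleavage, leaving tails too long to integrate. Healthy proteins could give exactly your gel.

Use 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Treat 10 nM duplex with about 5 µM Cas4, and no other protein, for 30 minutes at 18 °C. Only then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. After 30 minutes at 30 °C, stop with EDTA and proteinase K.

Free Cas4 can consume the duplex, so vary dose and time to find a shortened species that persists. Nanomolar enzyme is unlikely to be enough.

The evidence for this effect is qualitative, so run staged, simultaneous and no-Cas4 lanes together. Also assay cleavage with and without Cas1. Cutting that disappears with Cas1 indicates inhibition, whereas no cutting in either lane points to the preparation or its reductant. If you do reclone, co-express and co-purify all three proteins.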